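A sensor developer naturally assumes that a DNA strand giving no electrical response hasn't bound its target. Yet a cortisol-binding strand can be silent at one temperature and signal in opposite directions above and below it, probably because the device senses changes in shape. Detecting an event through a side effect makes that side effect a condition of success.

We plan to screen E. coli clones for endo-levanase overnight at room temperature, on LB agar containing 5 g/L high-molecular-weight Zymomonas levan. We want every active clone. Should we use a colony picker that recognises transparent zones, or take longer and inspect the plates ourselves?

The picker also depends on a side effect, so real activity could go unrecorded.

| | Sensor | Plate |
|---|---|---|
| Event | Binding | Cleavage |
| Extra requirement | Shape change | Greater transparency |
| Possible loss | Usable strand | Active clone |

Inspect the plates. With at least one large levan, E. coli expressing endo-levanase makes a wide turbid halo, while concentrated purified enzyme gives a clear centre with a turbid border. Your levan may differ, so start with a pilot that includes an empty-vector control. Count both clouding and clearing as candidates. Melt plugs from each zone at 100°C and run 0.5 µL by thin-layer chromatography, looking for an oligosaccharide ladder absent from control and distant agar.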